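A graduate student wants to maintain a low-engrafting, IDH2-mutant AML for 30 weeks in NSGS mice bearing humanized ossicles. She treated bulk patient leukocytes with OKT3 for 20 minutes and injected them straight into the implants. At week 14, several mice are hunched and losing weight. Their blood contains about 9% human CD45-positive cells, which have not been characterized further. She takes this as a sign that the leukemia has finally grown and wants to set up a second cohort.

Question 1. Has she demonstrated leukemia?

She has not, because human T cells also carry CD45. She should have the sick mice assessed promptly against humane endpoints and stain for CD3, CD33, CD34 and CD14. Among human CD45-positive events, CD3 identifies T cells and the other markers indicate leukemia. Each population counts as positive at 1%.

Question 2. Why suspect graft-versus-host disease despite the antibody?

Short OKT3 treatment can fail when unsorted cells are deposited in an ossicle or bone. Surviving T cells may then expand well ahead of a sluggish AML.

Question 3. How should she inoculate the next cohort?

She should use a vein, which gives better T-cell control and similar ossicle colonization without irradiation. Once ossicles are 4–8 weeks old, she should incubate cells with 1 µg OKT3 per million for 15–30 minutes and inject 0.4–1.0 million each without washing. Keeping the local route would call for physical T-cell depletion. Because support is sparse and laboratories disagree, she should test the change with monthly CD3 measurements.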